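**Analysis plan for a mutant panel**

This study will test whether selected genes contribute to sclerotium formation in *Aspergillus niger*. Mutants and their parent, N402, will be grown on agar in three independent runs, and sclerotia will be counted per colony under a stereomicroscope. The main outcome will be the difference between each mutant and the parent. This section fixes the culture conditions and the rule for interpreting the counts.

The natural first choice is plain malt extract agar, but six days on it can leave parent and mutants alike at zero, concealing defects. We will instead score on separate malt extract plates with 1% (v/v) Triton X-100, which induces sclerotia in N402. Minimal and complete media are excluded because the additive has failed on them in practice. Plates will receive about 25–100 conidia and be read after 6 and 14 days at 30°C. We will compare Triton-induced counts within each medium batch, interpreting a mutant's zero only if it grew adequately and the parent responded.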